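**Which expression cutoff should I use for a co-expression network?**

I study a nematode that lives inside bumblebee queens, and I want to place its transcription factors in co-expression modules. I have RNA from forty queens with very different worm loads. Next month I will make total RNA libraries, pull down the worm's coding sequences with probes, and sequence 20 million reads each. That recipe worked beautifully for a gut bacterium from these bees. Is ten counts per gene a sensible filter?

Change the library preparation before choosing a cutoff. Put an aliquot of each RNA through poly(A) selection, then build and capture the worm libraries from that.

Your bacterial success does not tell you how a eukaryote will behave. From total RNA, rRNA can survive capture and fill the data with multimappers. Expect just 20-30% of worm-mapped reads to reach the count table, compared with around 50% after selection. Lightly parasitized queens suffer most. Weak transcripts, including many transcription factors, would then vanish together in those samples and could form a module that merely tracks worm load. No filter recovers them.

Work out depth by dividing your count goal by both the worm-mapped fraction and the coding fraction. If those were 0.25 and 0.2, your 20 million reads would supply only one million counts before duplicates.

Not every lab sees this problem, so try your lowest-load queen both ways. Align to bee, worm and bacterium together, leaving multimappers in, and inspect the rRNA and coding shares. Choose your filter once subsampling shows gene detection flattening.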